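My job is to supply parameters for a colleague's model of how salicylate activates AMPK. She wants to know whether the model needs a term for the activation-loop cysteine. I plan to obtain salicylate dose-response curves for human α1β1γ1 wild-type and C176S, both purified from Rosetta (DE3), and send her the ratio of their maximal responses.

I should match phosphorylation before calculating any ratio. Bacterial C176S has no detectable β1-pSer108, which stabilises the drug pocket, while wild-type has roughly 60%, though those levels come from separate preparations. Untreated mutant should respond weakly despite being functional, and her model would blame the cysteine for a missing phosphate. I'll verify activity with A-769662 plus AMP, then try CaMKK2 and MgATP on both until pSer108 and pThr172 level off, confirming occupancy by mass spectrometry. She should add the term only if a difference survives matching.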